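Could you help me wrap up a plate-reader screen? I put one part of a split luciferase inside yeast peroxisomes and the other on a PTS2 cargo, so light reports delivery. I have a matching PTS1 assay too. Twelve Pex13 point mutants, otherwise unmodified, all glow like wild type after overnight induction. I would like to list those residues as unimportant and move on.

That list could include residues that matter, because spare Pex7 can sustain luminescence while much of the carrier is stuck. Put Pex7 under adjustable repression in every strain. Try a tenfold reduction, treating that as a rough guide and backing off if wild-type signal drops. Confirm comparable levels by immunoblot, then reread the plates. Mutants that now lose PTS2 signal but retain PTS1 signal identify residues needed when carrier is scarce. Before dismissing the rest, compare pelleted with total Pex7 in unrepressed cells, since excess on organelles suggests trapping despite normal light output.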